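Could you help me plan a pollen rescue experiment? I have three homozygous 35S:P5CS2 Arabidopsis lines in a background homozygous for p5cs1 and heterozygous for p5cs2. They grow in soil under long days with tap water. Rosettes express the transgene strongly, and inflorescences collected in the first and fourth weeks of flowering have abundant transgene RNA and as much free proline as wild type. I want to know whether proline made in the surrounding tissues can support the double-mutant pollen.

The usual approach is to keep the plants unstressed and score their pollen, and its weakness is that 35S-driven P5CS can go silent around flowering. Floral proline then falls to the mutant level, so a failed rescue means nothing. In such lines, watering with 100 mM NaCl twice weekly from the onset of flowering can restore it. Your inflorescences, however, still have transgene RNA and wild-type proline in the fourth week. Salt would only add stress, so go ahead with plain water.

1. Grow wild type, the untransformed mutant and all three lines together. Genotype the plants to identify the p5cs2 heterozygotes.
2. Include a pollen-specific P5CS line as a positive control, since it should give nearly complete rescue.
3. When you score pollen, collect at least three inflorescence samples per group for free proline. If possible, assay stage 9–10 anthers and pollen separately, because proline in the flower need not reach the grains.
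4. Count normal and aberrant grains from several plants per line. Expect nearly half to be aberrant without rescue and almost none with full rescue.
5. Pollinate emasculated wild-type pistils and genotype the offspring. Transmission is the number carrying p5cs2 divided by the number tested. It should be near zero without rescue and 50% with full rescue. Good shape alone does not establish fertility.
6. Check where the promoter is active in the anther with a GUS reporter, and include a tapetum-driven line before making a claim about all surrounding tissues.

If the pollen remains defective, you can report that restoring floral proline with this construct is insufficient for rescue. Your measurements during flowering are what make that negative result meaningful.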